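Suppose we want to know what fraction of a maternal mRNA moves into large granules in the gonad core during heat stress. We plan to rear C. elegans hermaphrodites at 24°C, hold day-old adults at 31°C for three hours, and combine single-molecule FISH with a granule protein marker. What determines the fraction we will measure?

The fraction is RNA signal inside large granules divided by total core signal. Without such granules it is zero for any transcript. Their presence depends on rearing: roughly 90% of animals raised at 20°C form them after this shock, but under 10% raised at 24°C do. Our measurement would therefore mostly reflect culture temperature.

Since somatic heat-shock induction persists, a change local to the core is likelier than failed heat sensing, with acclimation and the smaller temperature jump both candidate causes. We should rear at 20°C from hatching and fix immediately after heating.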